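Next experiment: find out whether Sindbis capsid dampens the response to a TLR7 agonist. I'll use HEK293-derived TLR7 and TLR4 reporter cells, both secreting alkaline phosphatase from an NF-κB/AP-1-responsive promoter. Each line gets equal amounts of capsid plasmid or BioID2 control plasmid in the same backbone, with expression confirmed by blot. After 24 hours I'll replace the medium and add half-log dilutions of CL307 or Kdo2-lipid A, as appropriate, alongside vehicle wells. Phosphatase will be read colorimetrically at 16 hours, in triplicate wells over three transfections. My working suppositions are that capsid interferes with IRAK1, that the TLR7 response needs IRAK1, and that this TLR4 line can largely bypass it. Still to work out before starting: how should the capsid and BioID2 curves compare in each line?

If capsid interferes with IRAK1, it should weaken TLR7 signalling while largely sparing TLR4. Could general suppression of transcription, translation or secretion mimic this? Both lines use the same promoter and secreted enzyme, so that would lower the TLR4 curve too. The design already distinguishes it from selective inhibition, and BioID2 controls for the burden of transfection.

In TLR7 cells, the capsid curve should lie below the BioID2 curve, with a lower maximum and possibly a shift towards higher CL307 concentrations. Inhibition will probably be partial because untransfected cells still respond. In TLR4 cells, the two Kdo2-lipid A curves should nearly overlap, with similar maxima and EC50 values.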